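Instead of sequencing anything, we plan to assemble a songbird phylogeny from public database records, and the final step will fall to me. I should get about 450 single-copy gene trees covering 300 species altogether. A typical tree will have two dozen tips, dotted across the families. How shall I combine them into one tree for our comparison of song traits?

Two dozen out of 300 leaves 92% missing per gene. My habitual choice, hybrid weighted ASTRAL, loses its edge over ASTRAL-III in simulations with 80% randomly absent. Yet beyond 90%, ASTRAL-III can miss nearly a third of branches, largely because its search overlooks good splits. Asteroid usually does better there.

So I'll give the original trees to Asteroid, unweighted ASTER and ASTRAL-III, and accept a unanimous result. Failing that, I'll repeat ASTRAL-III with Asteroid's splits included, use that tree if the quartet score climbs, and label lingering disagreements uncertain.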